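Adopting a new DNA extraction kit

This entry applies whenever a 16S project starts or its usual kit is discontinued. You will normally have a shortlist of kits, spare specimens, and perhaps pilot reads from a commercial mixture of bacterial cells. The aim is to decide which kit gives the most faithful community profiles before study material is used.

1. Extract whole-cell mocks from two suppliers, in duplicate, with each kit. Matching a single label can mislead because products have their own distortions. ATCC's 20-strain mix can show roughly fivefold excess *Bacillus* under otherwise reliable protocols.

2. Include blanks to reveal contamination, a matching DNA standard to reveal downstream errors, and split specimens from at least three donors to show biological variation.

3. Weight cell fractions by 16S copy number and rescale to 100%, because reads count gene copies. Divide observed genus shares by these expectations. Check primers and classification for absent genera, since either can hide them.

4. Compare the mocks before ranking anything. If all kits severely skew one alike but recover the other, record it and exclude it from scoring. Never adjust lysis to fit it, as that builds its quirk into your protocol. One kit failing both implicates that kit, while universal failure implicates shared steps.

5. Select on the usable mock, clean blanks and convenience. Require kit differences well below donor differences, so that biology remains visible.

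6. Recheck anomalies by qPCR and with another lot where possible, because evidence on their consistency is limited.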